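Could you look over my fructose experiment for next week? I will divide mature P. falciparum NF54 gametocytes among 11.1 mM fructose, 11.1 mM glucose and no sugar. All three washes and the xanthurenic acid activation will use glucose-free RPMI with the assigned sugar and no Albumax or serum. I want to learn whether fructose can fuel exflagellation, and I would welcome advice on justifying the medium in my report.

Add 10 µL human serum per 10 mL to all three arms, washes included. Serum-free NF54 exflagellates inconsistently even with glucose, so a fructose failure would tell you little. At 0.1%, glucose gives maximal exflagellation and no sugar gives none.

You can safely write that serum contributes an estimated 5 µM glucose, well below the half-maximal level of about 100 µM, and that the cells probably need another serum ingredient. Declaring that ingredient essential would overreach, as trace protein might just protect them during handling. Run fructose at 0.1% serum and justify it by reliability.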